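Chromosome orientation FISH is meant to tell sister chromatids apart by removing one tagged DNA strand and staining the survivor. I note that fly testes fixed in strong acetic acid can light up with no tag at all. The acid probably nicks the DNA, letting the digesting enzyme into the wrong strand.

My other reading concerns mapping DNA repair cuts by sequencing the excised pieces. Amplification can yield copies that read too short, probably because a primer mistakes internal bases for the attached adapter. Their ends then pass for real cuts. The chemistry differs, but each workflow remodels its material before anyone observes it.

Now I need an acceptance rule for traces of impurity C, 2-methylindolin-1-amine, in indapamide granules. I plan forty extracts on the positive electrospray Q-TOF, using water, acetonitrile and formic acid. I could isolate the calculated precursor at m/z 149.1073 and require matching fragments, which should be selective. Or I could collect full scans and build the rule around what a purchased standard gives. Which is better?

The first option commits me to one form of a delicate molecule before I know what the measurement does to it. If the conditions remodel it, that form dwindles and its relatives look like separate constituents. For DNA, read aminoindoline, and for nicking or shortening, read oxidation, possibly in the source. Precursor isolation could throw away most of my signal, and I'd call contaminated granules clean.

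I'll take full scans at low collision energy. Whereas those DNA artefacts are prevented or discarded, this one is worth measuring: impurity C can appear predominantly as [M+H−2H]⁺. Unless my fresh standard disagrees, I'll use 147.0917 ± 0.003, with 149.1073 as optional support near the detection limit. I'll check that their ratio holds across the batch. Because protonated 2-methylindol-1-amine, the degradant, shares the lighter ion's formula, my rule will require the amine standard's retention time.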